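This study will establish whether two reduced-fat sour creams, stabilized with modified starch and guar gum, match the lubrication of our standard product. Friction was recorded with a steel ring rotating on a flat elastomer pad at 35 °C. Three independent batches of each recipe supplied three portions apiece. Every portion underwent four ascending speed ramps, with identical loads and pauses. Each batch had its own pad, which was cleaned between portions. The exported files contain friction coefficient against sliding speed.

**Primary rule.** All four ramps will be retained and analyzed separately. Rubbing and warmth progressively alter a thickened emulsion, so successive ramps cannot serve as replicates. Friction may decline more in the stabilized recipes than in the standard. The customary omission of ramp 1 could therefore produce a false match, while an overall mean would understate an initial gap.

**Averaging.** After verifying from the logs that portions shared the same shear and thermal history, we will calculate, within each batch, mean μ_k(v) = Σ_j μ_jk(v)/3. Here μ_jk(v) is the friction of portion j during ramp k at speed v. Standard deviations will use the same grouping. Recipe comparisons will rest on the three batch means.

**Comparison.** Each ramp will have its own plot of all recipes against log speed. Ramp 1 will represent nearly intact sour cream, and ramps 2 to 4 will represent progressively worked material. We will locate the boundary peak, minimum and high-speed rise, where present, and compare recipes within each plot. Low speeds will be retained because differences may be greatest there.

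**Change during testing.** For every portion, we will compute (μ₁ − μ₄)/μ₁ at the peak, or at a common low speed if there is no peak, and compare it among recipes.

**Surface check.** We will inspect each pad's portions in run order. High initial friction that recurs with fresh sour cream will exclude permanent wear as the explanation for a decline. Recipe-dependent declines will further support sample change, without excluding some running-in. A decline limited to unused pads will suggest conditioning.

**Exceptions.** Ramp 1 may be excluded only if it reflects conditioning alone. Ramps may be combined only if they agree within replicate scatter for all three recipes.

**Reporting.** Any claimed match will specify its ramp. No ramp is known to represent eating best, so mouthfeel claims will require sensory validation.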